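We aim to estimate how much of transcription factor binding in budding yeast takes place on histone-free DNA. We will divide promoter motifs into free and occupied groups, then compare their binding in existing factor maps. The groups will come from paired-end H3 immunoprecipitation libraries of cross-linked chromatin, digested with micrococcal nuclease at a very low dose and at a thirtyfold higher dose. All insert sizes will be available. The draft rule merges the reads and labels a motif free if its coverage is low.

The very low dose holds information that merging would bury. In cross-linked budding yeast, many apparently depleted promoters yield H3-associated fragments shorter than 140 bp under light digestion. Longer fragments swamp them in pooled coverage, so the draft rule would label occupied motifs free and inflate our estimate.

We will keep the doses apart and divide each into fragments below 140 bp and fragments of 140–200 bp, checking that the cut lies just under the nucleosome peak. Each class will be converted to counts per million of its own total.

Before assigning labels, we will calculate fragment count × 170 / mappable genome size. We will sequence more unless this comfortably exceeds 240 overall and 1.3 for low-dose short fragments, since half or more of callable positions are still missed at those values.

Motifs under a low-dose short-fragment peak will form a third group, called histone-associated. Only motifs with low signal in both size classes will count as free, and we will compare factor binding across all three groups.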